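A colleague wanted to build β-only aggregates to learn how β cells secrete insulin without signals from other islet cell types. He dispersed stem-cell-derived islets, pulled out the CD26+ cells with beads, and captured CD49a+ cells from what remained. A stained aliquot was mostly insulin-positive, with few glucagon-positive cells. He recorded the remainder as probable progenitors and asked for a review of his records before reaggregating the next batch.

The staining does not yet support calling these aggregates β-only. Scarce glucagon shows that few α cells remain, but it gives no reason to call the unstained cells progenitors. After these two bead steps, δ cells can be recovered with β cells instead of washing through, and they could make up half or more of that remainder. This matters here because somatostatin inhibits insulin release, which is exactly the kind of neighboring signal he meant to eliminate. Swapping glucagon for SLC18A1 or NKX6.1 would leave the same gap.

He should plate a fresh aliquot at low density and label it for insulin, somatostatin and DAPI. Across several hundred nuclei, he should record the percentages with insulin alone, somatostatin alone, both hormones and neither. The somatostatin-alone percentage is his δ carryover. Different groups have had different outcomes with this sort, so only his own count can show whether he is affected.

If δ cells are rare, this concern is settled. If they are common, he should describe the aggregates as β-enriched with δ cells and avoid interpreting their secretion as that of isolated β cells.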